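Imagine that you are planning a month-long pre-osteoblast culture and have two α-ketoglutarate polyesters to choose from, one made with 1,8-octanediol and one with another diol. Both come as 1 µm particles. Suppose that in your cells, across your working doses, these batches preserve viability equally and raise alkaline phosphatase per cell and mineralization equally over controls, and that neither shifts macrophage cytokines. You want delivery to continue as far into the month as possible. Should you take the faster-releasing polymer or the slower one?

Look at what we know about the finished particles: both kinds are tolerated and active in the very cells you will use. That makes this an ordinary choice about release, and you can take the slower one.

Why did I check that first? When these polyesters hydrolyze, the cells receive about one diol for every α-ketoglutarate, and the choice of diol can reverse the outcome. In mouse MC3T3-E1 cells, particles of about this size made with octanediol raise alkaline phosphatase, while those made with 1,10-decanediol can strongly lower it. We don't know whether that comes from released diol, intact particles or leftovers from synthesis. Someone who selects a polymer on release alone can therefore end up working against differentiation. In our example, though, the second polymer already matches octanediol for viability and function, so there is no reason to screen it again.

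Here is how you proceed. First, suspend equal masses of the two batches in replicate tubes at 37 °C, under conditions close to those of your culture. Second, sample the liquid on your feeding schedule for the whole month, replacing what you remove. Third, measure α-ketoglutarate and calculate cumulative release, allowing for the earlier withdrawals. That tells you which polymer really is slower, without guessing from the name of the diol. Fourth, look at the amount delivered in each interval, because you want useful delivery in the last week as well as the first. Fifth, pick a particle dose within the range that you already know works, and set up the long culture with those same batches and your normal controls.

Octanediol is the starting point when you lack this biological information, but a candidate that equals it has earned its place. Use the slower polymer, whichever of the two that turns out to be.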